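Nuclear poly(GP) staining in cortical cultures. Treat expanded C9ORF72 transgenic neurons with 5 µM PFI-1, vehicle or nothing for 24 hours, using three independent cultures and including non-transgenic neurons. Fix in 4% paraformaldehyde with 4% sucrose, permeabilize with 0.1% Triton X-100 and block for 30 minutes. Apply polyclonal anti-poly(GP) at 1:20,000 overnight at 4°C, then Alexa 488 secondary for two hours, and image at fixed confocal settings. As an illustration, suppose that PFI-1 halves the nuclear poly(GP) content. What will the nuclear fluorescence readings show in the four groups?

Let's split each nuclear reading into two parts: antibody bound to poly(GP), and background from autofluorescence and nonspecific binding. With fixed confocal settings and an unsaturated detector, we expect the first part to track the amount of antigen approximately.

Could background be most of what we see? Polyclonal antibodies can stick to fixed nuclei, and to hide a halving, that sticking would have to swamp the specific signal. Blocking and a 1:20,000 dilution make this less likely. More usefully, our non-transgenic neurons receive the same antibodies but have no expanded repeat, so they measure that background directly. Sticking would raise their reading too, and we could subtract it.

Could PFI-1 itself change the staining? It inhibits BET bromodomains, so it might alter chromatin packing or nuclear size. To cancel or mimic the effect, though, it would need to change antibody access or nuclear volume by something approaching twofold. That seems unlikely in postmitotic neurons over 24 hours, and a gross change in nuclear size would show in our images.

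So we expect untreated and vehicle-treated transgenic neurons to be brightest and about equal, non-transgenic neurons to be dimmest, and PFI-1-treated neurons to sit about halfway between. For illustration, if background is 20 units and untreated nuclei read 100, we would see roughly 100 for vehicle, 60 for PFI-1 and 20 for non-transgenic neurons. The raw reading falls by somewhat less than half, and subtracting the non-transgenic value recovers the 50% reduction.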